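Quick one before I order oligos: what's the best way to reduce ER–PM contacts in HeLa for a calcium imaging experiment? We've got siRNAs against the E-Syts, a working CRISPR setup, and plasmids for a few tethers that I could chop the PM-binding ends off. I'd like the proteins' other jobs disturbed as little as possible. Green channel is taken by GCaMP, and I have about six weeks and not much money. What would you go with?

I'd use the siRNAs you already have against all three E-Syts. Triple knockdown substantially reduces contacts in HeLa, takes days, and leaves little time for adaptation. It also removes their lipid transfer activity, so use a tether-only rescue to test whether contact loss explains your result.

1. Transfect about 10 nM of each siRNA, with a matched total of non-targeting control, and image at 72 hours. Add reporter plasmids 24 hours beforehand.
2. Confirm knockdown by western blot or qPCR. If it is weak, repeat the transfection at 48 hours and image at 96.
3. Measure contacts using a red luminal ER marker, ideally by TIRF, as the fraction of the footprint occupied by ER in about 30 cells per condition across three experiments. Avoid MAPPER for this measurement, since it creates contacts itself.
4. Rescue with a little mCherry-tagged artificial tether, such as a red MAPPER, and separately with siRNA-resistant E-Syt2. Rescue by both points to tethering, while rescue by E-Syt2 alone suggests a more specific function.
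5. For calcium, release stores with 1 µM thapsigargin in calcium-free buffer, then add back 2 mM calcium. Test 100 µM histamine separately.

Expect some contacts to remain. STIM1 makes its own after store depletion, so store-operated entry may look largely normal even with good knockdown.

If resting contacts are your main interest, knocking down only E-Syt2 and E-Syt3 is gentler and spares calcium-triggered tethering by E-Syt1, though the reduction may be smaller. If knockdown stays poor, use pooled CRISPR knockouts, which should fit your schedule.

I'd skip the chopped plasmids, because the endogenous tethers remain and any dominant-negative effect would be hard to interpret. Truncating the endogenous genes would preserve more of each protein, but validating triple-edited HeLa clones in six weeks is unrealistic. The only oligos you need now are qPCR primers and those for the rescue constructs.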